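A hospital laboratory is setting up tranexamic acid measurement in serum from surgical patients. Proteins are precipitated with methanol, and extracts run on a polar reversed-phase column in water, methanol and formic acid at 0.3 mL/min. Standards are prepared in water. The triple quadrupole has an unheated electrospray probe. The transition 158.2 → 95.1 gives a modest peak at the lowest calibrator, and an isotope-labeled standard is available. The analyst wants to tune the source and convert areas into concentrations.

Write the peak area as A = k × f × C. Here C is concentration, k covers recovery, ionization and detection, and f is the fraction of analyte ions in the selected form.

With an unheated probe and acetonitrile-rich eluent, raising nebulizing gas can increase k while driving f for [M+H]⁺ toward zero, because signal moves into the acetonitrile adduct. Faster LC flow also lowers f, and the adduct may then be the better precursor.

This laboratory uses water and methanol throughout. There is no acetonitrile to form that adduct, so m/z 158.2 remains the appropriate precursor. Tune as usual, adjusting gas flows and temperatures for the best stable signal-to-noise on 158.2 → 95.1, and then fix them.

The coeluting labeled standard obeys A′ = k′ × f′ × C′. Its factors track the analyte's, so division gives A/A′ = b × C when C′ is constant. Add equal amounts to every sample, and fit serum calibrators to A/A′ = a + b × C, allowing an intercept. Report C = (A/A′ − a)/b, after confirming accuracy within ±20% and CV at most 20% at the lowest calibrator.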